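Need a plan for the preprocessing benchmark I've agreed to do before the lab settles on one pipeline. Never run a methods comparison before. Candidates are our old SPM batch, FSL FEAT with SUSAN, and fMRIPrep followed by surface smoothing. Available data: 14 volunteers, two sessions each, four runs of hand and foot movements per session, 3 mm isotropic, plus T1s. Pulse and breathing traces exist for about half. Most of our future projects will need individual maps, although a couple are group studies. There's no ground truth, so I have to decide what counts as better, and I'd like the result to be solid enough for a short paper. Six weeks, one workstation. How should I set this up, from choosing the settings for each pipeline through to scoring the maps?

I'd define better as predicting a person's other session while keeping their movements spatially distinct. Repeatability alone rewards blur, so you need both. Preregister the primary score, settings and exclusions, and debug on two volunteers, leaving twelve untouched.

Run each pipeline as the lab would use it for your headline comparison, then at 0, 4, 6 and 8 mm smoothing. Keep SUSAN's default brightness threshold and fix software versions. Feed everything into one GLM with identical events, motion regressors, high-pass filter and autocorrelation model. The unsmoothed versions help separate preprocessing from smoothing effects. Keep physiological correction as a side analysis in those with traces.

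Measure the achieved smoothness from residuals, but also measure noise reduction, because a surface kernel averages fewer voxels than a volume kernel of equal width. Pass unit-variance white noise repeatedly through each pipeline's resampling and smoothing, holding SUSAN's intensity weights to the real image. The effective number of voxels averaged, N, is 1/output variance. Add a Gaussian matching the surface pipeline's median cortical N, and check residual variance, since real noise is spatially correlated.

Score everything on each person's cortical surface, projecting the volume results after fitting, within one anatomically defined sensorimotor mask. Process sessions separately against the same T1. For the primary score, correlate unthresholded hand-versus-foot maps between sessions and subtract the average between-person correlation, computed on fsaverage, which rewards stable individual detail. For specificity, select the top 5% of vertices in one session and measure their selectivity in the other session's unsmoothed data, then swap. Repeat with each pipeline supplying that reference so none has a home advantage. Add Dice at matched map sizes, and plot every score against N, since unsmoothed references can favor lighter smoothing. Credit anatomy only if surface smoothing still wins at matched N.

Use participants as the unit, reporting paired differences with bootstrap intervals. Repeat with one, two and four runs to see whether a pipeline saves scan time. Treat between-session agreement of group maps as secondary, and note that motor results may not generalize to weaker tasks.

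Start FreeSurfer and fMRIPrep immediately, allowing roughly 8 to 16 hours per person and running two or three at once if memory permits. Allow one week for piloting, two for processing and visual checks, one for scoring and two for writing. If the pipelines tie, choose the easiest to maintain, probably fMRIPrep.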